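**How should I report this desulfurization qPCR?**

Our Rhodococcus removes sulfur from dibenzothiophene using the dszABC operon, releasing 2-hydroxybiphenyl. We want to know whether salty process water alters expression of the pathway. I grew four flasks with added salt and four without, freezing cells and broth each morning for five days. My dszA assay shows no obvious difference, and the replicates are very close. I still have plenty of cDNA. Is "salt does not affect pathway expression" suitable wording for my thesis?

**Best answer**

People commonly let the first gene speak for an operon, but its neighbors can rise or fall while it stays flat. Internal promoters, early termination or uneven RNA decay can separate them. Close replicates only show that you measured dszA precisely.

Use that cDNA to assay dszB and dszC at every time point. Include dszD, the separately encoded supporting reductase. Measure 2-hydroxybiphenyl per cell and a stress indicator in the matching samples, allowing for them to lag behind RNA.

For each gene, subtract mean reference Cq from target Cq to get ΔCq. With efficiencies near 100%, log2 fold change is control ΔCq minus salt ΔCq. Plot each time course with confidence intervals.

Then fit ΔCq against gene, salt, day and their interactions, with flask and RNA sample as random effects. Interactions containing both gene and salt indicate disagreement. In that case, report genes individually and say which follow the product.

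Your sentence requires every gene's interval to exclude a meaningful change. For now, write: "We detected no change in dszA; the other genes may differ."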